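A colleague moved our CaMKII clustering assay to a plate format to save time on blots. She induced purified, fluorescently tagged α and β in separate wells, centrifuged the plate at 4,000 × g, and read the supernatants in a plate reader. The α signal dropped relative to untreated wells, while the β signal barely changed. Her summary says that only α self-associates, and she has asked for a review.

The plate spin is gentler than even 16,000 × g, which already leaves most β clusters suspended, probably because they are small or loosely packed. Suspended clusters still fluoresce, so an unchanged reading cannot exclude them. She should pre-clear the stock for 45 min at 100,000 × g, induce again, and spin equal induced and untreated volumes in ultracentrifuge tubes for 30 min at that force, with both runs at 4 °C. She can then measure both fractions and compare pellet/(pellet + supernatant). An increase over the untreated background indicates clustering.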